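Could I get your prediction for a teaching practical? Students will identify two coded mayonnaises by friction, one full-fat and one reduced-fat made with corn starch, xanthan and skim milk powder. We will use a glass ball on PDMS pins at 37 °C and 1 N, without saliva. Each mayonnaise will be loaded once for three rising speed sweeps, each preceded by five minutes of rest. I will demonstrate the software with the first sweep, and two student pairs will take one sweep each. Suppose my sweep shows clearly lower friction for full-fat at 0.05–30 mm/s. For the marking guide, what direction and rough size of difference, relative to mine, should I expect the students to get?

It helps to start with why the full-fat sample would slide more easily. At these low speeds, friction depends largely on what coats the glass and PDMS. Crowded oil droplets can readily merge in the contact and leave an oil film. Reduced-fat mayonnaise has fewer droplets, held in a watery phase of starch, xanthan and milk protein, so its film should form more slowly.

Now consider what the students inherit. Their samples have already been rubbed through one or two complete sweeps. The full-fat sample probably has little more to gain, because its contact is already oily. The reduced-fat sample can keep depositing oil on the PDMS, which oil wets readily, while shear breaks down its starch. Any evaporation at 37 °C also concentrates its droplets. Its friction could therefore fall towards the full-fat value. Dried starch and protein could instead raise friction, but drying should mainly affect the exposed surface, away from the contact.

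Would five minutes of rest restore the starting state? Xanthan can recover much of its structure, but merged droplets do not divide again, and resting does not clean the pins. The three sweeps are therefore successive stages of one experiment, and cannot be assumed to be replicates.

Other worries matter less. Leaving out saliva limits comparison with the mouth, but applies to every sweep. Changing operators hardly matters when the instrument controls speed and load, and a small sample should be nearly warm after the first rest.

Expect a much smaller difference than yours, probably under half and possibly near zero by the third sweep, with full-fat slightly lower or indistinguishable. I am moderately confident of the shrinkage, but unsure of its size. Because students risk being unable to identify the samples, give each pair freshly loaded mayonnaise on a cleaned ball and pins before marking against your result.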